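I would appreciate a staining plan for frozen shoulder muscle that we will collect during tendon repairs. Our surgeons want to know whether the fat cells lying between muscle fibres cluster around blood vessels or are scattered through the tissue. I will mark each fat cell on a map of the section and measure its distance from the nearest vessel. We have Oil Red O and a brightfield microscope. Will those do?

The standard choice is Oil Red O, and its weakness lies in mapping droplets inside muscle fibres. In human vastus lateralis, it attributes more lipid to the fibre edge than BODIPY 493/503 does, and may show only edge depletion when BODIPY shows central loss as well. For that sort of question I would use BODIPY.

Your targets are whole fat cells between the fibres. How the signal divides between a fibre's edge and centre cannot alter their positions, so the standard choice is fine.

1. Cut transverse cryosections about 10 µm thick, keeping the block very cold so that fatty areas cut cleanly. Avoid paraffin processing, which extracts lipid.

2. Fix in 3.7% formaldehyde for 10 minutes and rinse gently in water.

3. Mix three parts of 0.5% Oil Red O in isopropanol with two parts of water. Let it stand for 10 minutes, then filter it.

4. Dip the slides in 60% isopropanol and stain for 15 minutes in a covered jar. Rinse briefly in 60% isopropanol and then in water.

5. Counterstain lightly with haematoxylin, wash, and apply an aqueous mountant. Do not press on the coverslip, as this can displace fat.

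6. Photograph the whole section with a calibrated scale. Mark large, red, rounded cells outside the fibre outlines, leaving out dye crystals and loose drops lying on top of the tissue. Identify the vessels, using an adjacent haematoxylin and eosin section if needed.

7. Measure from each fat cell to the nearest vessel. Do the same for random points in the spaces between fibres, since vessels and fat cells share those spaces anyway. Calculate the difference between the two median distances for each patient, and test those differences across patients.

Consistently shorter distances for fat cells would support clustering near vessels. Go ahead with the stain and microscope you already have.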